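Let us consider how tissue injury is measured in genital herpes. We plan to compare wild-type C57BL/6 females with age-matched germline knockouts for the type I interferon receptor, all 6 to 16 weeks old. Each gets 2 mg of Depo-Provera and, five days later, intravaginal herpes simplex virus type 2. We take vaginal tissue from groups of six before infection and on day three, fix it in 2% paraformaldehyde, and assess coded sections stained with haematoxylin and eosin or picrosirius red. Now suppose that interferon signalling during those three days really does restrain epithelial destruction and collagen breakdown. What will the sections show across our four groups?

Depo-Provera puts both genotypes into a diestrus-like state with a thin, susceptible vaginal epithelium, so your uninfected groups provide the right baseline. By day three, HSV-2 has had time to produce epithelial lesions, while repair and fibrosis should not yet obscure them.

One concern is that lifelong absence of the receptor changes the tissue or its immune cells before infection. To account for the result, that would have to produce either substantial baseline damage or a hidden fragility comparable to losing the acute antiviral response. These mice develop essentially normally, and your uninfected knockouts would reveal a structural defect. Subtle differences in immune priming do exist, but they are unlikely to dominate or reverse the effect you are supposing. Antibody blockade in wild-type mice would only be needed to establish its timing formally.

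Another is that oedema spreads collagen fibres apart, making picrosirius staining look sparse without true breakdown. This could exaggerate the difference, but it would be accompanying real collagen loss under your premise. Looking at fibre continuity as well as stained area will help distinguish the two.

I expect both uninfected groups to look alike, with continuous, thin, mucified epithelium, few inflammatory cells and a dense red collagen network beneath. Infected wild-type mice should show focal epithelial damage and some inflammatory infiltrate, with collagen largely preserved. Infected knockouts should be clearly the worst, with more extensive epithelial necrosis, sloughing and ulceration, and weaker, fragmented collagen staining, especially beneath the lesions. The key comparison is the larger change from baseline in the knockouts. That would show protection by type I interferon signalling, although the sections alone won't say how much comes from limiting viral replication and how much from restraining the host's inflammatory response.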